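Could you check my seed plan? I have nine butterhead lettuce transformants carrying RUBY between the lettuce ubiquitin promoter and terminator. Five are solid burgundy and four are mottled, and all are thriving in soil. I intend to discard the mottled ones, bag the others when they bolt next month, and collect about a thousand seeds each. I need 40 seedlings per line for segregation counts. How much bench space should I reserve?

Reserve it after you have counted filled seed. Uniformly deep red lettuce with this cassette may give only 0–50 selfed seeds per plant, even with vigorous growth and yellow pollen. The trouble appears to be male sterility, since such plants can set seed with wild-type pollen. Bagging alone could lose you whole lines.

Sow wild-type butterhead today and at intervals, and find some older plants too, because yours are close to bolting. From the very first flowers, wipe wild-type pollen onto the burgundy plants' stigmas. Tag those heads, harvest them about two weeks later, and let the rest self. Even crossing will probably yield only tens of progeny per line.

Keep the mottled plants, which usually set seed and can produce solid red offspring.

Score crossed and selfed seed separately. After crossing, one insertion predicts half pigmented seedlings and two unlinked insertions predict three quarters, so aim for 40–50 progeny.

These yields rest on limited evidence, so inspect your earliest heads. If you later need bulk seed, rebuild with the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.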